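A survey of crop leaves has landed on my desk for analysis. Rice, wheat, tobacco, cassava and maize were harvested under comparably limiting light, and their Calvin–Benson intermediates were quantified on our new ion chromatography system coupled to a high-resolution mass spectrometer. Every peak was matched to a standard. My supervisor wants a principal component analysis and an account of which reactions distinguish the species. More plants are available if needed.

The usual route is to scale all the metabolites, run the analysis and read regulation from the loadings, but that assumes every peak represents material in the cycle. For sedoheptulose 1,7-bisphosphate (SBP) in cassava and maize, about half or more may never label during an hour in ¹³CO₂. Accurate mass cannot distinguish inactive SBP or a co-eluting isomer from working SBP, and standards cannot either. The species could separate on a signal unrelated to photosynthesis.

My first step is therefore to run everything twice, once with SBP and once without. I'll do so per fresh weight, chlorophyll, protein and carbon share, because leaf composition differs. Carbon share is amount times carbon number, divided by the sum of those products, so I must recompute the denominator when SBP is removed. I'll trust the patterns common to both runs. No normalisation will mend the ratio of SBP to its product, S7P.

To interpret SBP itself, I need labelling on this instrument for each crop. Leaves will receive ¹³CO₂ at ambient concentration in humidified air, at their usual light and temperature. I'll freeze-clamp them in full illumination at times spanning ten seconds to an hour, keeping unlabelled controls.

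Next I'll correct the full isotopologue sets for natural abundance and calculate enrichment, E = Σ(i × mᵢ)/n, where mᵢ is the proportion with i labelled carbons out of n. Uniformly poor labelling means checking the gas line and photosynthesis. SBP that keeps pace with other intermediates can stay as measured.

Wherever SBP levels off well below S7P, I'll take f ≈ 1 − m₀ for each, verify it against E relative to well-labelled intermediates, and present (SBP × f_SBP)/(S7P × f_S7P) beside the plain ratio. This is an approximation that requires a fully exchanged active pool and an unlabelled remainder. For any crop I cannot label, the ratio stays marked as unvalidated.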